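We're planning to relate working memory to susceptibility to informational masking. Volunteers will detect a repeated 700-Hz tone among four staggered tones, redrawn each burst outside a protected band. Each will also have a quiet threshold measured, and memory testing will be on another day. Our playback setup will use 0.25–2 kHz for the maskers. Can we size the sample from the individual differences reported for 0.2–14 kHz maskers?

Ordinary differences in hearing sensitivity are the obvious confound, but your quiet thresholds let you allow for those. My concern is that you need people to differ, and are moving the distractors into a region where nearly everyone may find them difficult. A test ranks people by a skill only while its stimuli let them use it. Surround a target with similar items and even good listeners can lose their advantage, probably because it no longer stands out.

In your task, those who would be near quiet with the broad masker stand to worsen most, while heavily masked volunteers may hardly move. Scores would bunch together, your sample could be too small, and a weak correlation might persuade you that memory is irrelevant.

Holding a sparse random masker within three octaves around the signal can lift thresholds by around 20 dB, to about the level of on-frequency masking, whatever reassurance the protected band gives. The spread between listeners may fall by about half, although the evidence is modest. So don't borrow the broadband variance. Pilot both ranges, interleaved in the same people, on equipment that can play them, with 20 dB of extra staircase room. Include a reference with the same tones confined to within a third of an octave of 700 Hz. If narrow-range scores cluster around it, use the broad masker for your correlation, and size the sample from its pilot spread and repeatability.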